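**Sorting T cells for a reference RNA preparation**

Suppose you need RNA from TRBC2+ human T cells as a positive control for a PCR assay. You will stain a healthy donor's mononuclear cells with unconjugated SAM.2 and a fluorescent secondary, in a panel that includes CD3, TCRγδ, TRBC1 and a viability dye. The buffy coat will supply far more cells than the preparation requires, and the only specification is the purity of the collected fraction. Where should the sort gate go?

Put the gate around the bright TRBC2+, TRBC1-negative cells, as you would for any purity sort.

The choice of clone becomes a problem when the gate is used for counting. With indirect staining of healthy T cells, SAM.2 scores fewer cells as TRBC2+ than JX1.1 does, sometimes little over a third against nearly two-thirds. Normalizing to single-positive cells still leaves bias. The evidence for this ranking is limited and results differ between labs, so anyone reporting a frequency should first validate their own TRBC1/TRBC2 dual stain on several healthy donors.

Here, however, only purity matters. A TRBC2+ cell that stains too dimly goes to waste, whatever the reason for its dimness. It reduces the yield but cannot contaminate the collection tube, and there are cells to spare.

1. Stain as planned. Confirm that each secondary recognizes only its own primary and that the other antibodies do not weaken the TRBC1 signal.
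2. Gate live, single CD3+TCRγδ− cells.
3. Plot TRBC2 against TRBC1, using a fluorescence-minus-one control to locate the background. Check that your reagent gives a population clearly above it.
4. Draw the sort gate around the bright TRBC2+, TRBC1-negative events, leaving out dim, double-negative and double-positive cells.
5. Sort in purity mode until you have enough cells for the extraction.
6. Rerun a small portion of the collected cells to confirm purity, and extract RNA from the rest.

Record the percentage in the gate as a sorting statistic only, since it does not measure the donor's TRBC2 usage. For this preparation, keep SAM.2 and carry out the usual sort.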